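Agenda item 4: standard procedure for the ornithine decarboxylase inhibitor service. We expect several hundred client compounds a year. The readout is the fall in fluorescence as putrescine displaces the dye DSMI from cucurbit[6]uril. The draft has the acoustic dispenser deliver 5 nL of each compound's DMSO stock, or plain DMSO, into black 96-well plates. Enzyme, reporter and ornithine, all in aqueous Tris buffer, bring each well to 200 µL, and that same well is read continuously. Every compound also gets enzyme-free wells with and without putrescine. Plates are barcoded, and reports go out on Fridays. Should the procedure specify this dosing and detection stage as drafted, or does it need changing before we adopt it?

The obvious worry with a host–dye reporter is the solvent, since organic cosolvents can weaken cucurbituril binding and alter the dye's brightness. Here, though, 5 nL in 200 µL is a 40,000-fold dilution, leaving 0.0025% DMSO, or about 0.35 mM. That is very little for so weak a competitor, and far below what ordinarily troubles an enzyme. The vehicle wells receive the same amount, so any small shift is shared. Solvent removal or a separate detection step would buy nothing.

The same dilution limits the dose, with a 10 mM stock giving 250 nM. Weak inhibitors will look inactive at that level, but this defines what a negative result means without making the measurement wrong. The volume itself is within the normal range of acoustic dispensing, and adding 200 µL over so small a droplet should dissolve it readily.

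Client compounds are a more plausible source of error. Ornithine decarboxylase inhibitors are often amines, which could occupy cucurbit[6]uril, while other compounds may fluoresce or quench. The draft already tests for this. Enzyme-free wells without putrescine reveal dye displacement and optical effects, and those with putrescine show whether the reporter still responds to product. A compound that mimics inhibition by disabling the reporter should therefore be caught.

Tris cations and ornithine can also associate with the host, but ornithine's carboxylate makes it a much poorer guest than putrescine, and both backgrounds are common to test and vehicle wells. Continuous reading helps further, because it separates a fixed fluorescence offset from a change in rate and can reveal slowly developing inhibition.

Adopt the dosing and detection stage as drafted. I am confident that the DMSO level is too low to matter, and the existing enzyme-free wells cover the credible forms of compound interference.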